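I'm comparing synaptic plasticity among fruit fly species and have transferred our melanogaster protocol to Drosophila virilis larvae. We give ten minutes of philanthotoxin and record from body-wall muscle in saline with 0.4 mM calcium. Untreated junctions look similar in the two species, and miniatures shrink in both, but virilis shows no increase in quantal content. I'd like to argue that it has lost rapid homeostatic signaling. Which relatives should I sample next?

Stay with these two species until you know whether the difference survives at physiological calcium. In melanogaster, certain genetic changes eliminate compensation in dilute calcium yet leave it working at 1.5 mM. A wider survey in your present saline might therefore map calcium sensitivity and mistake it for loss of signaling. The precedent is limited to one pathway, so virilis needs its own test.

Collect treated and untreated recordings from each species at 1.5 mM, treating that as a starting estimate for virilis hemolymph. Match magnesium throughout, and use two-electrode voltage clamp to measure the larger responses accurately. Take the ratio of mean evoked to mean miniature current, then ask whether treatment raises it within each species. A doubling fully offsets halved miniatures.

Next, give the blocker at 0.4 mM, move to 1.5 mM and record without delay. If virilis compensates fully, its signaling is probably intact, and your survey should include both concentrations. If it fails everywhere while melanogaster succeeds, report no rapid compensation over that range, leaving the cause open.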